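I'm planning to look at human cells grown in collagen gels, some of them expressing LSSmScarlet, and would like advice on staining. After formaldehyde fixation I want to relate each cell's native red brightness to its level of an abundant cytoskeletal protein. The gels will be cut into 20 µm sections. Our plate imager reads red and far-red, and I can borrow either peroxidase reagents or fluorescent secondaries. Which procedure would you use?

People usually fret about antibody penetration into gels, but thin sections largely take care of that. I would think instead about the fact that one of your measurements depends on a molecule staying functional throughout the staining for the other. A cleanup step can be harmless to antigens and still ruin such a molecule.

The peroxidase route normally opens with one of those steps, a hydrogen peroxide block. I can't give you a figure for fixed gels, but I suspect that your red values would collapse, hiding any correlation. As little as 0.3% for 15 minutes at room temperature can switch LSSmScarlet off entirely, so choosing that over 3% is no safeguard.

An abundant target shouldn't need amplification anyway. Block for an hour in 5% normal serum with 0.3% Triton X-100, add your primary, and detect with a far-red secondary, using no peroxide. First compare the same cells before and after staining at unchanged settings, beside a buffer-only section, to confirm that brightness is retained.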